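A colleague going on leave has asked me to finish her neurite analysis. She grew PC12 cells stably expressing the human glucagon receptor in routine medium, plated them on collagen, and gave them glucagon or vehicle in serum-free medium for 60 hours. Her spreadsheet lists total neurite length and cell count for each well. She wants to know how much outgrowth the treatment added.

Could these cells be activating the new receptor themselves? That is the worry with D1 in PC12 cells, where their own dopamine apparently drives outgrowth even after selection. For that pairing, I'd grow them with an antagonist, wash it out and assay under reserpine. But her receptor recognizes glucagon, which PC12 cells don't supply, and dopamine doesn't activate it. Her routine culture and vehicle control are therefore appropriate. I'll divide length by cell count, subtract the vehicle mean from the glucagon mean, and send her the difference with its uncertainty.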